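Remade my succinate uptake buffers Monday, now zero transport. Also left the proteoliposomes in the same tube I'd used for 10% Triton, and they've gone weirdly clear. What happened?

Leftover Triton has almost certainly dissolved your proteoliposomes. Vesicles look cloudy because they scatter light, and they clear when detergent turns them into much smaller mixed micelles. With no sealed compartment to hold succinate, you get zero uptake even if the protein is still folded. It takes very little: 10 µL of 10% Triton in 200 µL gives about 0.5%, enough to dissolve a few mg/mL of lipid, and vesicles leak well before they clear.

I would discard that sample and use an untouched aliquot in a new tube, or reconstitute again. If you want confirmation, compare its absorbance at 540 nm with good vesicles at the same lipid concentration. A dissolved sample will read close to buffer. Should the protein be irreplaceable, you can try reforming the vesicles with three or four additions of washed Bio-Beads, each about 50 mg/mL, including one overnight at 4°C. Collect them by ultracentrifugation, but use them only for qualitative work, as recovery and orientation may have changed.

Monday's buffers are a much less likely cause, since an ordinary salt or pH error would not clear the suspension, but they remain untested. Run the good vesicles in the new buffers and, if you have any left, the old ones. An early and a late time point, with empty liposomes as background, will do. If uptake is back to normal in the new buffers, carry on.

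If only the old buffers work, or you have none and uptake is still absent, remake them from the original recipe. Check the pH, the succinate concentration and that inside and outside are osmotically matched. Look particularly for a sodium and potassium swap, including the hydroxide used for titration, as that can undermine the driving gradient. If both sets fail, try a fresh reconstitution and check the label stock.

Treat tubes that have held concentrated detergent as single use, because a quick rinse can leave enough to cause leaks without any visible clearing.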